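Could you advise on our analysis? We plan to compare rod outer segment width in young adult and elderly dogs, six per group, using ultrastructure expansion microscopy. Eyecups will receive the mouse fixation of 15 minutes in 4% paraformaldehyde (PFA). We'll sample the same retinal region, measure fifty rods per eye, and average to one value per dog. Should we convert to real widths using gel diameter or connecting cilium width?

Most reviewers would ask whether you are counting cells as independent animals, but averaging per dog takes care of that.

What concerns me is that either conversion uses a resilient object as the ruler for a vulnerable one. This works only if both enlarge in proportion. A structure that enters the procedure inadequately fixed may tear or bulge on its own, and no single divisor can restore it.

Your rulers are the gel and the cilium, and both will look fine. Dog outer segments, however, swell unevenly and break after 15 minutes of fixation, probably because their stacks of membrane are not held firmly enough. Swollen stretches will read too wide with either conversion. The added scatter could bury an age effect, and any difference you found might reflect how the tissues withstand processing.

The decision therefore has to be made at collection. Give every eyecup 3 hours in 4% PFA and then 24 hours in 2% PFA, and retain SDS denaturation for 90 minutes at 95°C. This preserves outer segments better, with no detectable penalty in expansion or ciliary protein localization. That improvement rests on visual assessment, so check rhodopsin-stained rods against unexpanded sections before trusting small differences. Then report both factors: the gel diameter ratio, which should be near 4.2, and acetylated tubulin width divided by 201 nm, near 3.8. Use the second as your local estimate, stating that its reference width comes from mice.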